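How much of a signal comes from next door? In mouse hearts, voltage dye over the thin right ventricle can show a second, slower rise, probably light from the septum beneath. That pushes the signal's halfway point later, so the wall seems to activate late.

Likewise, antibody-like proteins selected on cultured brain vessel cells may really grip the matrix those cells deposit. Everything is scraped up together, and matrix binders pass as cell binders. Both methods credit a target with its surroundings.

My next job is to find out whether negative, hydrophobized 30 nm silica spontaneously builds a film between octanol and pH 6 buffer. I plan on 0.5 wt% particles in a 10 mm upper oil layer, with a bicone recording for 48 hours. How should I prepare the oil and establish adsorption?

My bicone also senses more than its target. Sediment would be my septum or matrix, inflating the modulus and suggesting a film where none exists.

These particles can be repelled by the interface yet settle onto it, raising the modulus indefinitely, probably because water entering octanol aggregates them. Presaturating might only hasten that. So I'll first stand dispersions for 48 hours in dry, partly wet and saturated oil, plus dry oil over buffer, 10 mm deep in the cell's material, following haze and supernatant concentration. If wetness promotes settling, I'll start dry and keep only data preceding appreciable deposition. For adsorption, I'll look for pendant drop tension below a particle-free blank, with impurities excluded.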